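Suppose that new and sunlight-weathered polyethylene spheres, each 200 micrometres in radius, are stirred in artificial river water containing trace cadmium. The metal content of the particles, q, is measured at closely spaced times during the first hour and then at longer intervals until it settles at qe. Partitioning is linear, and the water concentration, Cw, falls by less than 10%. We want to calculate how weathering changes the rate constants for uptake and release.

Most analysts would begin with dq/dt = k(qe − q), which integrates from zero to q = qe[1 − exp(−kt)]. To see what this assumes, consider where k comes from.

Let metal diffuse with coefficient D across an established layer of thickness δ inside a sphere of radius a. Flux is proportional to D(qe − q)/δ, and surface area per volume is 3/a, so k = 3D/(aδ).

A clean particle has no established layer. Its gradient is initially much steeper, and the flux stays elevated for a time of about τ = δ²/D. An exponential forced through zero absorbs this extra uptake by inflating k, up to roughly tenfold, while still appearing to fit. Weathering can change the inflation enough to make a decrease look like an increase.

To approximate the layer's development, let an initial rate r0 fade as the steady process takes over:

dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)]

Once t greatly exceeds τ, the simple rate law returns, but with a head start:

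q = qe − (qe − q0)exp(−kt)

This late curve extrapolates to q0. The origin does not lie on it, even though the spheres began clean.

The procedure follows in reverse order. Omit (0,0) and fit the late equation with q0 free. Use those estimates to start the full equation, integrating numerically from q(0) = 0 with four positive parameters and trying several τ values with r0 ≈ q0/τ.

Compare errors, early residuals and stability across starts. Keep the full model if it reproducibly removes misfit, or the late equation if sampling missed the transient. The original equation suffices when q0 is negligible and the constants agree. If the data cannot decide, give the range.

Finally, calculate K = qe/Cw, with both concentrations per unit mass, and the uptake constant ku = K·k. Compare these, τ and the release constant k separately, since ku can rise while k falls.

Rearranging our definitions gives δ = akτ/3 and D = δ²/τ. Independent support for the model is limited, so check that δ is well below a and that D agrees with any separate measurements.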